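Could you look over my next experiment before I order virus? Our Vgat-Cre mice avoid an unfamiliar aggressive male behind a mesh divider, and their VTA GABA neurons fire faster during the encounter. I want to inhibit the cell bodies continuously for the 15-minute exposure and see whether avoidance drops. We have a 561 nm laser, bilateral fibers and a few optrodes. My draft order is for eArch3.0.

Order Cre-dependent eNpHR3.0 instead, and use about 10 mW. In these cells it can keep working for 30 minutes, whereas Arch can lose its hold inside one, risking a false negative. Neither large photocurrents nor good responses to flashes establish lasting inhibition.

Evidence is sparse and varies between labs, so first record through a full 15-minute illumination. Plot 100 × lit firing / unlit firing, both measured during encounters, in seconds-long bins for the first minute and minute-long bins thereafter. Proceed if suppression ends about as deep as it began.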